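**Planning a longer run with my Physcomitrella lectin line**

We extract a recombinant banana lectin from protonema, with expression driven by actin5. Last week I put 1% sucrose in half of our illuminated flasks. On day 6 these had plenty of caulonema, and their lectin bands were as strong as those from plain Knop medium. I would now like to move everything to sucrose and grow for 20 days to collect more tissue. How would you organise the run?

**Best answer**

I would run it in medium without sucrose. Your blot was taken too early to settle the choice. With actin5 expression in the light, moss on 1% sucrose can look normal for a week and then lose nearly all its product before the third week ends. Glucose can also remove most of the product, with little gain in tissue. The mechanism is unknown.

The caulonema are no reassurance either. Auxin induces those filaments and can raise production, while sugar induces them and can lower it. Try the hormone itself:

1. Prepare sugar-free Knop with microelements and 1 g/L MES at pH 5.5. Start at about 100 mg dry weight per litre and keep the flasks illuminated.
2. Leave one set untreated and give another 10 µM 1-naphthaleneacetic acid (NAA). A severalfold rise per gram is possible, but do not expect a higher dose to add anything.
3. Vary the day of addition, beginning early, for example day 3 against days 5 and 7.
4. Follow biomass, nitrate and tissue lectin in at least three flasks per condition, all the way to day 20.
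5. Choose by total lectin, which is lectin per gram of fresh weight times grams harvested. NAA can reduce growth, so band strength alone may flatter it.
6. Harvest when the measured yield peaks. Untreated sugar-free flasks may keep improving into the third week, but treated ones need their own curve. Brown medium and exhausted nitrate warn of a decline that extra nitrate may not stop.

The evidence against sugar is limited to 1% and to a single line, protein and promoter. If you want to know how your lectin responds, retain three sucrose flasks and compare them with the sugar-free controls for the full 20 days.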